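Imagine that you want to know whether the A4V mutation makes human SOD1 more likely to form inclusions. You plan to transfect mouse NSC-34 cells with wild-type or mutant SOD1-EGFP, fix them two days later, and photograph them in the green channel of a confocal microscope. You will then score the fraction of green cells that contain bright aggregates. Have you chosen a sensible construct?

You have. You may remember that we choose tdTomato when lysates of these cells go onto a 7.5% Tris-glycine native gel for activity staining. There, the EGFP fusion runs so close to mouse SOD1 that it can get credit for the host's work. But look at today's readout. You are counting fluorescent cells under a microscope, and mouse SOD1 gives no signal in the GFP channel. So keep EGFP, apply the same imaging settings and scoring rules to both groups, and count your inclusions.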